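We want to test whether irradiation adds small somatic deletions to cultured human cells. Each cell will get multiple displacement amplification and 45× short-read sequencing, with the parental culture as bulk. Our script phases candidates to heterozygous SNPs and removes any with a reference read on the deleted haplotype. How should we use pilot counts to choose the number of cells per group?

Before doing the power calculation, consider that one discordant observation is enough to erase a candidate. A filter that needs unanimity passes every flaw in its inputs on as a missing result. Group brain maps have this weakness: if EEG equipment dims a patch of one participant's MRI, the software can exclude that region for everybody.

For you, the dim scan is a deletion read that looks like reference through mismapping or mis-clipping. Your script will lose about 30% of real deletions, so you would be sizing the experiment from depleted counts.

Allow one reference-looking read on the deletion haplotype, require at least two supporting reads, and reject any candidate with support on the other haplotype. Expect about 85% sensitivity, which you can check on known germline deletions. To control the extra artifacts, work cell by cell. Divide the number of candidates with each support count by the number of positions with that many phaseable reads, and fit a constant plus a decaying exponential. Choose the lowest threshold leaving under 10% estimated errors. Then scale each cell's constant to the genome, and use the mean and spread of those burdens to size your groups.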